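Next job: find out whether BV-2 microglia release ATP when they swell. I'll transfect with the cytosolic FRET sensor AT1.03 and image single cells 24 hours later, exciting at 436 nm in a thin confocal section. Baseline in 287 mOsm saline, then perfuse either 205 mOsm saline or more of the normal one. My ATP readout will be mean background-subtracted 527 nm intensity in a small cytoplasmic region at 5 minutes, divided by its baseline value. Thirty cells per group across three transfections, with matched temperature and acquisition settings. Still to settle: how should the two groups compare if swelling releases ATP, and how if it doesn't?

If I imagine this ending in a wrong answer, the swollen cells dim reproducibly, the isotonic cells stay steady, and I call the difference ATP release. What could that control miss? It covers bleaching and perfusion, since both groups get the same light and flow, but its cells never take up water.

A thin confocal section samples a fixed volume, so 527 nm intensity depends on sensor concentration as well as FRET. Going from 287 to 205 mOsm could expand cell water by up to 40%, lowering intensity by up to 29%. Allowing for incomplete swelling and volume regulation, I'd roughly expect a 10 to 25% fall. Dividing by baseline corrects for expression, but leaves this dilution intact.

Could release stand out against that? Cytosolic ATP is millimolar and continually replenished, and signalling release usually involves a small fraction of it. Losing a few percent would change acceptor emission by a few percent at most, so dilution should dominate.

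I therefore expect the same comparison either way: isotonic cells near 1.0 and hypotonic cells at roughly 0.75 to 0.9, whether or not ATP leaves. Recording 475 nm emission too and using the 527/475 ratio would cancel sensor dilution, although that ratio could still fall because ATP itself is diluted or consumed. To establish release, I'd measure extracellular ATP with luciferase, using standards in each saline, matched solution changes and an LDH check for lysis. Release would raise bath ATP above the isotonic control, while no release would leave the groups alike.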